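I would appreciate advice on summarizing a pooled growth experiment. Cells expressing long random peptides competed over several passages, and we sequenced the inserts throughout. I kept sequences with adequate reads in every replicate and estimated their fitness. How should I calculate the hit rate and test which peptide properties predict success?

Random libraries can contain families of almost identical sequences, created by mutation or construction, and your filters retain them. A single family may account for a fifth of the data, distorting rates and making intervals too tight. Check yours, as typical redundancy is poorly established.

Count mismatches between all pairs, then apply single-linkage clustering where changing the cutoff leaves groups unchanged. Represent each group by its most precisely measured peptide. Divide significant risers among these by the number of groups, base your interval on those counts, and give regressions a family random effect.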